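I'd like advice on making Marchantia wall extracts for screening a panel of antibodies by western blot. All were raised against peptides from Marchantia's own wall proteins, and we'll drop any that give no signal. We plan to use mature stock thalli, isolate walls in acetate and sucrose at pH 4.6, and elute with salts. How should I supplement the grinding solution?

Poor cross-species recognition needn't concern you, given where the peptides came from. What catches my eye is that you're judging reagents against a target that must first survive in a crude plant slurry. There, phenolics can oxidize and become fixed to proteins, and acidity tends to blunt ordinary thiol protection.

With mature Marchantia, DTT by itself fails to stop severe browning, probably for those reasons. I suspect that this could leave antigens unextracted or mask their epitopes, so you might throw away good antibodies.

Prevent it at the outset, as the dark products persist through gel filtration. Use about 1% polyvinylpolypyrrolidone, and just before grinding add protease inhibitors, 20 mM DTT and 10 mM TCEP, a reductant suited to acidic solutions. Bring the pH back to 4.6. The evidence comes from extract color and proteomics, so before screening, confirm that your TCEP extract is only light brown and transfers as distinct bands.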